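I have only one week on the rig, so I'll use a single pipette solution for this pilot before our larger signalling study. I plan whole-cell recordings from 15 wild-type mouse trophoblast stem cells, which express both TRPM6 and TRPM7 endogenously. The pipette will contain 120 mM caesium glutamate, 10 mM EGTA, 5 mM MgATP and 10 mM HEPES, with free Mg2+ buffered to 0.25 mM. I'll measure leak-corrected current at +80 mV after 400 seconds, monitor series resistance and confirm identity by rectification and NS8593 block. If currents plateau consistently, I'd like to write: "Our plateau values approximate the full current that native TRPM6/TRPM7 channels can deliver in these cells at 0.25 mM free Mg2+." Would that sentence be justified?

The sentence requires that the measured current belongs to TRPM6/TRPM7, that it is recorded faithfully at steady state, and that nothing in the pipette other than the specified free Mg2+ appreciably restrains it.

The first two requirements are reasonably covered. Caesium suppresses potassium currents, EGTA limits calcium-activated currents, and rectification with NS8593 block supports the identification. Monitoring series resistance will expose voltage error, which would be about 5 mV for 1 nA through 5 MΩ. A consistent plateau would show that 400 seconds allows the current to settle, although a partly inhibited current settles too.

The third requirement rests on treating 5 mM MgATP as a neutral energy supply. However, Mg-nucleotides inhibit TRPM7 at millimolar concentrations, in addition to the inhibition caused by free Mg2+. Buffering free Mg2+ to 0.25 mM therefore leaves a second potential brake in place.

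The presence of TRPM6 could rescue the claim, because TRPM6/TRPM7 heteromers can be much less sensitive to MgATP than TRPM7 homomers. If heteromers carry nearly all the available current, the plateau may indeed be close to the full value. Yet expression of both proteins does not establish how they are assembled, and a population of suppressed homomers would contribute little to the recording. Neither rectification nor block would reveal that reserve, and fifteen cells dialysed with the same solution would only estimate the same plateau more precisely.

Simply omitting MgATP would not guarantee a maximum either, since loss of ATP can deplete PIP2 and promote rundown. Establishing the size of any suppression needs a comparison across MgATP concentrations at matched free Mg2+, which belongs in the larger study.

The sentence is therefore not justified by this design, even though it might prove true. The pilot should proceed with its single solution and be reported as follows: "Plateau values represent native TRPM6/TRPM7-like current at +80 mV with 0.25 mM free Mg2+ and 5 mM MgATP in the pipette."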